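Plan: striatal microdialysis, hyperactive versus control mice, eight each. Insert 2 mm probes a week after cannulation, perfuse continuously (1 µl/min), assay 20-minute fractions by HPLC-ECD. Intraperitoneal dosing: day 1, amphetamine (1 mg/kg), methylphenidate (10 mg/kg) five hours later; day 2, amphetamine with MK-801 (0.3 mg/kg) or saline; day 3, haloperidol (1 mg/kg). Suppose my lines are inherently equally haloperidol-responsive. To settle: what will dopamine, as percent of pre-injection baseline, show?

Haloperidol raises striatal dopamine by blocking D2 autoreceptors and feedback pathways, so the response requires functioning, impulse-driven terminals near the probe. The issue is whether two earlier days of sampling and dosing would abolish that response or change it unequally between lines.

Fouling and gliosis can lower recovery and basal dialysate dopamine over several days. However, a loss of recovery scales the baseline and the response together, and it cancels when each mouse is expressed against its own day 3 baseline. Drift within a few hours should be small beside a rise of 50–100%. Tissue reaction can also blunt release itself, which normalisation does not correct, but impulse-dependent release generally persists at two to three days. Creating a line difference would require substantially different reactions to identical probes, and nothing given suggests that.

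Drug carryover is less plausible. Amphetamine, methylphenidate and MK-801 have half-lives in mice of roughly an hour or two at most, so an overnight interval leaves very little. The five-hour gap on day 1 is tighter, but it has no bearing on haloperidol. Lasting sensitisation or autoreceptor adaptation could differ between lines, although two low amphetamine doses and single doses of the other drugs are unlikely to shift the response to a near-maximal D2-blocking dose by much. Dividing MK-801 and saline equally within each line keeps that history matched.

The likeliest result is a similar rise in both lines, to roughly 150–250% of pre-injection baseline, developing over the first two or three fractions and lasting for hours. It may be somewhat smaller than with a fresh probe, but the comparison should stand. Use three or four stable fractions from that morning as the baseline, confirm that they lie comfortably above the quantification limit, and report their absolute concentrations alongside the percentages.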